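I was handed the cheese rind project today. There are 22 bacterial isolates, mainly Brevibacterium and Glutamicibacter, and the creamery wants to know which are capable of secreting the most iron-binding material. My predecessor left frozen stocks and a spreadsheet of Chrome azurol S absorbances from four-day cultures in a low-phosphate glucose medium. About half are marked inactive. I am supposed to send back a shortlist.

What does "inactive" tell me? It only describes behavior on glucose. Among soil bacteria, a good siderophore producer can look empty on glucose and productive on succinate, or the other way around. I don't know whether rind bacteria behave likewise, so I can't cross any off without checking.

I'll wash fresh precultures three times in saline and split each between 20 mM glucose and succinate media without added iron. Lactate seems a sensible third substrate for cheese organisms. Sampling on days 3, 5, and 9 should catch slow starters.

The low phosphate could be holding them back too. I'll compare roughly 70 and 7 mM on a handful, watching biomass and final pH, and keep the more productive level. At full strength, both supernatant and blank need fivefold dilution in water to limit interference.

My titer will be (blank − sample)/blank at 630 nm, converted against desferrioxamine B in equally diluted medium and corrected for dilution. Each isolate's best value decides the shortlist, with close values tied. Anything that barely grows, or is positive only on Chrome azurol S agar, gets another medium.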